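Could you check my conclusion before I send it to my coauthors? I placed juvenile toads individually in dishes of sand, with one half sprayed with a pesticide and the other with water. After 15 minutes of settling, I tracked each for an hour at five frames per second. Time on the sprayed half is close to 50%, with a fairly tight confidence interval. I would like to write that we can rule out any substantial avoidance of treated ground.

You cannot rule it out yet. Toads can split their first hour evenly and still strongly avoid a product over a day, possibly because choosing a resting place takes time. Your interval describes that hour and places no limit on later avoidance.

Report the result as inconclusive and repeat for 24 hours, using infrared light overnight. Duration matters far more than frame rate, so scoring every 15 minutes will do. Calculate each toad's 100 × treated time / (treated time + clean time), then compare these values with 50% using a Wilcoxon signed-rank test.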